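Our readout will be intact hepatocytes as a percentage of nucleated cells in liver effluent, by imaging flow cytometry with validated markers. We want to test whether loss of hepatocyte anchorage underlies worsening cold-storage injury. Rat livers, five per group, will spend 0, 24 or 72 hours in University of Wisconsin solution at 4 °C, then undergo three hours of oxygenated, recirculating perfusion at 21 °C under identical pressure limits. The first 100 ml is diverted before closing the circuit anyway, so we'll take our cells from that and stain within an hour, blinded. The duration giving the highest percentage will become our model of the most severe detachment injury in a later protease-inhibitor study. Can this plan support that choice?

I need the readout to rise whenever detachment gets worse. Validated markers and imaging should deal with misidentified debris, while prompt, blinded staining limits handling bias. The 0-hour group covers cells released by surgery and cannulation. Five livers per group could reveal a large effect, provided the right quantity is being measured.

The first 100 ml is many times the vascular volume of a rat liver, so it should recover cells already loose in well-perfused vessels. But hepatocytes sit behind the sinusoidal endothelium, joined to their neighbours, and at 20 to 25 µm they are wider than a sinusoid. Losing anchorage doesn't immediately put them in the effluent. Their escape probably requires the surrounding structure to break down, which may take sustained flow, rewarming and reoxygenation. I would be sampling the first few minutes and missing the three hours in which much of that could happen. Under a fixed pressure limit, the worst regions may also wash out last.

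Could the early percentage still preserve the ranking? Its denominator includes resident leukocytes and sinusoidal endothelial cells, and the endothelium is especially vulnerable to cold storage. If hepatocyte release doubled between 24 and 72 hours while other cells increased fivefold, the percentage would fall despite greater detachment. Nothing in the design excludes that reversal, so I need absolute numbers as well as later samples.

Counting only at the end wouldn't be enough, because recirculating cells can break up or lodge in the liver. Even serial counts could miss hepatocytes that detach but stay trapped or lyse, particularly at 72 hours. Tissue sections would help distinguish those outcomes, which matters for a study aimed at preserving anchorage.

I therefore wouldn't choose the model from the first-flush percentage. I would keep the groups, measure absolute hepatocyte release per gram of liver in the flush and at intervals throughout perfusion, and select the duration with the greatest release, provided end-of-perfusion histology confirms loss of anchorage.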